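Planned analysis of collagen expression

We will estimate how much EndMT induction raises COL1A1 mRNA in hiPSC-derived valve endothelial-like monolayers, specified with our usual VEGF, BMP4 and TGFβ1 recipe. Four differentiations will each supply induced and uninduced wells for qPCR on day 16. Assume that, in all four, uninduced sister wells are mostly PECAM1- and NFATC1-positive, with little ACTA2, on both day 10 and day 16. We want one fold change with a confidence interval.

A fold change arises from dividing expression in induced cells by expression in controls harvested alongside them, so it reflects the state of both. It understates the transition when the controls have themselves become mesenchymal. Monolayers specified with these three factors can do that between days 10 and 16, although results differ between labs, and each culture is therefore judged by its own uninduced wells at the endpoint.

Here those wells retain both endothelial markers, with little ACTA2, on harvest day and in the same differentiations that supply the RNA. The controls are a valid endothelial baseline, so we will keep our recipe and use the standard analysis.

For each sample, we will subtract the reference-gene Ct from the COL1A1 Ct. Within each differentiation, we will then subtract the mean uninduced ΔCt from the mean induced ΔCt. We will calculate the mean of the four ΔΔCt values and its 95% t interval, with three degrees of freedom, and report the estimate and both limits as 2^(−ΔΔCt).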